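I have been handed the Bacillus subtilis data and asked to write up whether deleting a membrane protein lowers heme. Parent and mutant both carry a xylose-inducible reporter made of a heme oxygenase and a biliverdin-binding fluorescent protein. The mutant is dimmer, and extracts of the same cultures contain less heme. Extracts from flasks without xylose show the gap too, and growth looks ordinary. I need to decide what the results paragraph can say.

Every flask carries a reporter that destroys heme, even the flasks without xylose. Promoters leak, and a little oxygenase could affect the two strains unequally. The extracts only confirm what those possibly altered cells contain. Without the reporter, my mutant might even have more heme than its parent.

I will grow both strains induced, uninduced and with empty vector, side by side, then measure heme chemically per unit biomass. Only the empty-vector ratio of mutant to parent tells me what the deletion does. Until then, I can write only that heme is lower in reporter-carrying cells.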